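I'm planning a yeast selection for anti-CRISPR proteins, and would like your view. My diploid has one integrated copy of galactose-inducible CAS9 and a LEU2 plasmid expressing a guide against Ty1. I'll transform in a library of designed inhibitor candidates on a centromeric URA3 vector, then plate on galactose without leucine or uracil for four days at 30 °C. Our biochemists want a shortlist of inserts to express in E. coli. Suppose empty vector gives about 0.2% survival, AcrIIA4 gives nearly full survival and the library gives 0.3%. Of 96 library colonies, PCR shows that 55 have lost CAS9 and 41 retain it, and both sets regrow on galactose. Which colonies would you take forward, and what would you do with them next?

Empty vector gives 0.2% survival and the library gives 0.3%, so about two thirds of library colonies should be background. Among 96, that means roughly 64 escapers and 32 whose survival depends on the insert, although a difference between two small percentages makes this a loose estimate.

A Ty1 guide cuts at many sites, so escape by target mutation is implausible. The weak point is the single CAS9 copy. In a haploid, escape would usually require a rare mutation, but a diploid can discard a hemizygous cassette through mitotic recombination or chromosome loss. The 55 colonies lacking CAS9 fit that route and account for most of the expected background.

That leaves perhaps nine escapers among the 41 retaining CAS9, so this group should be considerably enriched. A PCR band does not prove that the gene works, however, and the guide cassette could be damaged while LEU2 remains. Regrowth on galactose cannot distinguish these cases, because host escape is as heritable as protection by an insert.

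Could the 55 conceal good inhibitors? A protected cell has little pressure to lose CAS9, and spontaneous loss should be indifferent to the insert, so these should be mostly random library members. Inserts that shut down galactose induction worry me little, since they would also hinder growth on galactose. The nearly full rescue by AcrIIA4 shows that a real inhibitor can protect under these conditions.

I would take the 41 CAS9-positive colonies forward, recover their URA3 plasmids and sequence the inserts to collapse duplicates. The one essential check is to retransform each distinct plasmid into fresh selection cells kept on glucose, then measure the fraction surviving on galactose beside empty vector and AcrIIA4. The biochemists should receive those that protect far above background, ranked by survival. I am confident in this choice of colonies and moderately confident that most will retest, while direct inhibition remains for the biochemistry to establish.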